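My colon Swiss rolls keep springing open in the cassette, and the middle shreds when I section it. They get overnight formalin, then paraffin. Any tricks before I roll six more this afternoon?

My best bet is that the rolls are loose and their centers poorly infiltrated. Flush the colon, open it lengthwise and roll it snugly around a toothpick, distal end first. Pin it through with a 27G needle or minutien pin, slide it off, and fix for 24 hours in 20 volumes of formalin. Use a deep cassette and remove the pin at embedding. If the tissue fights you, first flatten it on formalin-wetted filter paper for five minutes.

Check an old block too. A soft or sunken center needs longer dehydration and wax steps, while a hole means trapped air, so nudge that out in molten wax. If it's hard and brittle, soak the faced block on wet ice for 15 minutes, then cut at 5 µm with a fresh blade.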